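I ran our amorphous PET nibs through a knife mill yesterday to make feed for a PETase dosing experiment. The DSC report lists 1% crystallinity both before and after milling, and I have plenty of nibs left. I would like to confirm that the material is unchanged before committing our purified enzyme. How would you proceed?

Most people would accept matching crystallinity, but milling can turn mobile amorphous PET rigid, and less degradable, without crystallizing it. Reopen the calibrated first-heating scans for nibs and powder, and measure the heat-capacity step, ΔCp, at the glass transition. Only mobile material contributes, so its fraction is ΔCp/(0.405 J/(g·K)). Subtract that and the crystalline fraction from one to get the rigid fraction. Proceed if all three match the nibs. If mobile content has dropped and rigid content has climbed beyond replicate uncertainty, pre-freeze fresh nibs in liquid nitrogen and grind them cold.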